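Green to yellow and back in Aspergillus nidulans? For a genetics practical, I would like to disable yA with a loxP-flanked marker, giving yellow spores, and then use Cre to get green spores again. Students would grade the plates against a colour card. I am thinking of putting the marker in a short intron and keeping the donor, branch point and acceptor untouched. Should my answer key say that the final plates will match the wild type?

Best answer: Not on the strength of intact splice signals. Cre leaves one 34 bp loxP site behind, and in Fusarium that scar in a short intron can substantially impair a pigment gene with all three signals preserved. A scar just upstream of the start codon can be nearly harmless there, and the full cassette switches the gene off from either position.

Results differ between labs, and this comparison comes from a different fungus, so treat a scar anywhere in yA as a possible partial loss of function. Upstream is still the first thing to try, because it leaves your introns intact.

Place the marker 7 bp before the start codon, confirm integration and yellow spores, and purify the line. After Cre treatment, confirm excision by PCR. Then inoculate excisants, wild type and yellow parent equally on your class medium, comparing when green appears and how deep it becomes. The likely outcome is largely restored green, in which case use those excisants and write the key from their plates. If they remain yellowish, make the green line by scarless replacement.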